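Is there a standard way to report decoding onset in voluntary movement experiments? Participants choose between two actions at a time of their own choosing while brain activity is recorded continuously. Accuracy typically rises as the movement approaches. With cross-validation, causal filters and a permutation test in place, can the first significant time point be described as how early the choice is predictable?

Those safeguards don't justify that description. Epochs picked because they end in movement can truly differ without forecasting anything, and the onset then measures how long the signal remembers its state.

Make your main analysis run forward. Take regularly spaced, past-only windows throughout the waits and predict which action, if any, follows within each horizon. Claim only horizons where held-out log loss beats a signal-free model at natural class frequencies, scoring choice separately from timing.

Judge the movement-locked curve against simulations with matching dynamics and actions released by an independent random gate.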